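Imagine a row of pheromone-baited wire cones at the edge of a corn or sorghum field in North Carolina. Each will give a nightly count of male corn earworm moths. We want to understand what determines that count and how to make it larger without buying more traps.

As a simple model, write the expected count as C = N × P × L × T. Here N is the number of males flying, P the effect of position, L lure strength and T trap effectiveness.

Treating T as fixed by shape misses something, because males also navigate visually at night. White cheesecloth over cone and collector multiplies T by roughly 1.4, 1.8 or five. No established rule predicts which, so five is an unsafe assumption and T needs comparing on site.

Take white, yellow and bare cones, including yellow because it can perform as well as white or better. Dividing each type's count by the night's total cancels N, leaving its share equal to its P × L × T divided by the sum of those products.

To balance P, place the types 20 m apart in two or more blocks and rotate them nightly for six nights, so each visits every position twice. To balance L, move lures among traps.

Persistent differences in share then reflect T. Choose a wrap whose share is consistently above bare wire's, and failing that, leave the cones bare.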